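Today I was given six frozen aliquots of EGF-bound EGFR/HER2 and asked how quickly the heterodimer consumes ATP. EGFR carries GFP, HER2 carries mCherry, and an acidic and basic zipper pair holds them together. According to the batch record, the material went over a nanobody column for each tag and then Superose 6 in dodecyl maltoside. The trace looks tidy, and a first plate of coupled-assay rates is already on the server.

First I must measure the EGFR:HER2 molar ratio, R, in one aliquot using calibrated fluorescence. Despite the zipper and three columns, roughly half these dimers could be EGFR homodimers. Assuming just two species, my heterodimer fraction is 2/(R + 1). If R is 3, heterodimer turnover could be anywhere from zero to double the plate's value. To help separate the contributions, I will swap EGFR's dimerization arm for a flexible linker, which disrupts homodimers but preserves HER2 binding and phosphorylation. Its behavior during purification is unproven, so I will measure R again.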